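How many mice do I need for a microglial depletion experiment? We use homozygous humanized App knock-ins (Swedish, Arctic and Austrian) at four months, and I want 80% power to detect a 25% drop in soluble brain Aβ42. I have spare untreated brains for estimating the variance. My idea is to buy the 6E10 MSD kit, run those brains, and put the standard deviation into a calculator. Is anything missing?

Settle the kit before estimating the variance. Young brains contain little Aβ, and readings near the assay floor add noise that inflates your animal numbers. Replacing unquantifiable values with a constant distorts the estimate too.

If you can afford only one kit, I would buy 4G8. Although 6E10 looks safer because Arctic falls in the 4G8 epitope, the 4G8 version is described as more sensitive in this material. An altered epitope can still bind, and background matters as well. This is one laboratory's word, so ideally titrate a shared brain pool on both kits. Take the one that still quantifies Aβ42 at the highest dilution while diluting linearly and recovering spikes acceptably.

Then measure the individual brains with that kit and calculate s, the standard deviation of their natural-log concentrations. For two-sided testing at 5%, you need roughly 16s²/(ln 0.75)² mice per group.

Constant under-reading of mutant peptide changes neither s nor the fold change among homozygotes. It does affect absolute concentrations, so treat those as provisional without Arctic standards.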